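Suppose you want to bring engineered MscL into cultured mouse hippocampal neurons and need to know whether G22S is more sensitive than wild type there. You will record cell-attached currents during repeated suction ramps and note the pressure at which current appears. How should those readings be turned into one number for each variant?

A quick average could make different channels look alike. In rat cortical neurons, a ramp can evoke a partial response, made of small current bursts, or a full one, which is larger, less noisy and ends sharply on release. Call their thresholds P and F. If a fraction f of responses are full, then

mean threshold = fF + (1 − f)P.

In those cells, with ramps up to 150 mmHg, P is nearly equal between variants, while F is about 50 mmHg lower for G22S. Assuming equal f, subtraction gives

mean difference ≈ f × 50 mmHg.

Every partial response therefore dilutes the difference, and unequal f distorts it further. First ramps may be especially poor, since partial responses often seem to come early, though that rests on informal observation.

To recover F, classify waveforms blind to variant, average full thresholds within each cell, and report cells that give none.

Mouse hippocampal neurons may behave differently, so begin with about ten identical ramps on a few patches per variant. If responses are full and steady throughout, a few ramps will do. If both kinds appear, compare sensitivity on the full ones.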